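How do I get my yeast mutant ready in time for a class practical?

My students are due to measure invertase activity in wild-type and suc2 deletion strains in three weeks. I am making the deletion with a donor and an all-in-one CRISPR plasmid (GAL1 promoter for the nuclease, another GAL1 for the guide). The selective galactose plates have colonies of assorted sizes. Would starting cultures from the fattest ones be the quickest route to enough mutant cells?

That shortcut risks giving your class two wild-type strains. The duplicated GAL1 promoters can recombine, probably disabling editing while leaving the marker, so the fattest colonies tend to be unedited. Cells with working plasmids are held back by the editing process, although SUC2 is unnecessary on galactose.

Start with about ten small, isolated colonies. Confirm the deletion by PCR outside the donor arms and sequencing, then lose the plasmid before scaling up. For an unfamiliar vector, check a few fat colonies too. This advice depends on having both promoters, as mixed sizes alone tell you little.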